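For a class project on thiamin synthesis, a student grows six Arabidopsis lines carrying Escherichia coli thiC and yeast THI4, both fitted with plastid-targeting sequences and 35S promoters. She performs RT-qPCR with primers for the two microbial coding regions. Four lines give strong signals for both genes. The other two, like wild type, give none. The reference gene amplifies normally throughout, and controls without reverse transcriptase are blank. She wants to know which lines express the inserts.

1. What follows from the genes being microbial?

Her primers detect only introduced transcripts, as the blank wild type confirms, so the signals directly reflect transgene expression.

2. When would a result resembling wild type be misleading?

It can mislead when plants carry extra copies of their own THIC and THI1. Shared primers then count native transcripts too, whose apparent decline can conceal active transgenes. Her assay has no native contribution.

3. Which lines should she take forward?

She should keep the four positive lines for vitamin measurement and set aside the other two as showing no detectable expression.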